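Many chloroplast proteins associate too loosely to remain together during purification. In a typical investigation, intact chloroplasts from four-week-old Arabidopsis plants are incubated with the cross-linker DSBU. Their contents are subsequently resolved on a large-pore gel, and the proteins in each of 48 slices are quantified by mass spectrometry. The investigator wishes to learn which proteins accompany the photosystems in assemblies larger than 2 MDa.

The choice of detergent largely determines success. Although digitonin is customary for delicate complexes, it extracts progressively less as cross-linking increases. Dodecyl maltoside mainly releases smaller complexes, and Triton X-100 helps only partly. SDS is appropriate because it dissolves the treated organelles while covalent bridges keep linked subunits together.

Chloroplasts at 0.3 µg chlorophyll per µL are treated with 1 mM DSBU for two hours, then with an equal volume of buffered 2% SDS for 20 minutes, both at room temperature. After two minutes at 20,000 × g, extract corresponding to 20 µg chlorophyll is loaded. Coomassie is omitted throughout, and the cathode buffer contains 0.1% SDS. The voltage rises to 100 V over 45 minutes and onward to 460 V over 18 hours.

Recovery is judged from summed iBAQ intensities and cross-link counts, as staining may understate it. An SDS lane lacking DSBU tests whether large species depend on cross-linking. The procedure rests on limited evidence and yields apparent masses, with no guarantee of native structure.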